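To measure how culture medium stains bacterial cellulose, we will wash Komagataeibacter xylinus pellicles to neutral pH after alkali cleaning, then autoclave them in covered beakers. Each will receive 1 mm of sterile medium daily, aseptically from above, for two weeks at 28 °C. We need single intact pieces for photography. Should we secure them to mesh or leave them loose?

Leftover alkali could brown the medium, but washing to neutrality deals with that.

Liquid will repeatedly cover an unsecured object. Where material grows at a surface, submerging it lets a separate layer start overhead. Living, top-fed pellicles can therefore become loose stacks, which is prevented by letting the first grow into fixed mesh, ideally with openings near 1 mm. However, a new layer needs living cells, and these pellicles will be autoclaved. Submerged or not, each remains one piece, so leave them loose.

1. Autoclave each washed pellicle in its covered beaker, without mesh.
2. Let it cool, then add medium daily as planned.
3. After two weeks, lift it out and photograph it.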